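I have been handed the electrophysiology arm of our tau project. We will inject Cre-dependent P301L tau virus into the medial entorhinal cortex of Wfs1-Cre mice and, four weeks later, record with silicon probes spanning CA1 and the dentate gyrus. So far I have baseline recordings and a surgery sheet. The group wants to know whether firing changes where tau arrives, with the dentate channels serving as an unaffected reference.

That reference assumes the dentate stays clear. Wfs1 neurons do project to CA1, but I cannot rely on the driver alone, because injection depth also affects where tau goes. At AP −4.85 and ML +3.45 mm, DV −3.3 mm gives CA1-selective spread. At DV −3.7 mm, tau reaches the dentate and CA1 labeling weakens, so my reference channels would sit in affected tissue.

I will therefore specify −3.3, with 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. The evidence on depth is thin, so I should first pilot both sites with a Cre-dependent reporter, stain for Wfs1 and reelin, and see where the axons end.

After recording, I need someone to map each injection's center and ventral extent without seeing hippocampal data. I will count somata with at least twice the human tau signal of negative neurons, divide by subfield area, and subtract dentate density from CA1 density. Dorsal placements should come out positive. Ventral ones get their own analysis, without the dentate as a reference.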